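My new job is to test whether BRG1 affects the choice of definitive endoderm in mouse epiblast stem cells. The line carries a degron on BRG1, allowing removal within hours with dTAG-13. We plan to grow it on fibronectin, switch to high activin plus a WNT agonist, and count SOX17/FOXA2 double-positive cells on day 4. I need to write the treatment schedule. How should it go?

What strikes me is that I have two clocks, one for disabling a chromatin regulator and one for responding to a new medium. If I start them together, the response may get ahead. The last molecules of a protein can still work, and sites it has opened may stay open after it goes.

Something of this sort probably happens in human neural induction. The fast BRG1 degrader ACBI1 produces crest and dorsal markers when begun a day ahead, but not when begun with induction. In my experiment, the activin and WNT switch is the cue, and simultaneous dTAG-13 might leave endoderm looking normal. I'd then call BRG1 dispensable without having tested the opening hours. With a different species, lineage and degrader, that's only a suspicion, and comparing start times should settle it.

I won't let rapid degradation talk me out of depleting first. My main arm will start 24 hours before the switch and continue to day 4, beside matched vehicle. At the switch I'll check sister wells for BRG1 loss, viability, OCT4 and NANOG, since I can't assume these cells tolerate the wait.

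Other arms will start on day 0, 1 or 2 and run to the end. Separately, I'll pretreat and wash out on day 0, 1 or 2, blotting to learn how quickly this tagged protein recovers. Provided it returns promptly, the day 0 washout should reveal whether pretreatment alone shifts fate. If the day 0 start gives a weaker effect than the main arm, the extra day stays in our protocol.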